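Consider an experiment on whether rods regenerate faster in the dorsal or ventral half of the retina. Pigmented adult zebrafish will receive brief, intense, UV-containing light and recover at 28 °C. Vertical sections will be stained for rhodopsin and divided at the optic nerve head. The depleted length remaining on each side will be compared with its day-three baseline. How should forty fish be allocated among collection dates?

Any schedule inherits the definition of the regions being followed, and here an anatomical marker substitutes for a geometric centre. Where the two are separated, events in the intervening tissue are entered in the wrong region's account. In a time course, this distorts both the starting value and the recovery measured against it.

The marker in this case, the nerve head, is well inside the ventral half. At day three, the band of rod loss lies largely between it and the midpoint. The ventral baseline would therefore appear very small, and much of the ventral repair would be credited to dorsal retina. The investigator might even abandon ventral measurements because there seemed to be nothing to regenerate.

The halves must be set at the midpoint of the retinal arc before the fish are allocated. In a day-three pilot, trace the full length L, divide at L/2, and mark where rhodopsin is reduced by at least half against position-matched controls. Express each half's lesion as a percentage of L/2, and confirm that the shorter, dorsal portion comfortably exceeds the tracing error. If it does, a reasonable starting allocation is eight unlesioned fish and eight each at days 3, 7, 14 and 28, all measured from the midpoint.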